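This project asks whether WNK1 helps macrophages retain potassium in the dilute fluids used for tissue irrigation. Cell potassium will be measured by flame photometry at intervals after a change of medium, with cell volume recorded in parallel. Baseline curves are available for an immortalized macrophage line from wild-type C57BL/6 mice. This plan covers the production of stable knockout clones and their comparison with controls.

Immortalized macrophages with an intact NLRP3 inflammasome appear to lose their Wnk1 nulls during cloning. WNK1 activates cotransporters that replace lost chloride and potassium, so its absence favors NLRP3 activation and probably pyroptosis. Editing our present line would therefore be likely to yield only wild-type cells and heterozygotes, which retain WNK1 function.

1. We will change the parent, since this choice matters most and our readouts do not require the inflammasome. We will obtain an NLRP3-deficient line, with ASC or caspase-1 deficiency as acceptable alternatives, and verify that LPS plus nigericin releases no IL-1β.
2. We will introduce lentiviral Cas9-GFP with guides targeting Wnk1 exon 1, sort fluorescent cells and grow single clones.
3. We will screen 40 clones, anticipating that around a fifth will be null. The probability of at least one null among n clones is 1 − (1 − p)^n, where p is the null frequency. The first screen will update p.
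4. Each null must pass both sequencing and immunoblotting. Because WNK1 is large, blots will use a gradient gel and overnight cold transfer.
5. Potassium and volume curves will be compared with those of control clones from the same deficient parent, treating each clone as a replicate. The existing baselines will not serve as controls.
6. Propidium iodide uptake will be followed throughout, because dying cells swell and leak potassium.
7. Should an intact inflammasome become necessary, we will immortalize and expand floxed Wnk1 macrophages carrying CreERT2. We will give 4-hydroxytamoxifen for 48 hours, at a dose titrated by immunoblot, and assay promptly beside treated controls without cloning.

The expected yield rests on limited evidence, and death during cloning has not been observed directly. Primary nulls are viable, so the barrier may reflect immortalization or long culture. We can check it by editing our original line in parallel.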